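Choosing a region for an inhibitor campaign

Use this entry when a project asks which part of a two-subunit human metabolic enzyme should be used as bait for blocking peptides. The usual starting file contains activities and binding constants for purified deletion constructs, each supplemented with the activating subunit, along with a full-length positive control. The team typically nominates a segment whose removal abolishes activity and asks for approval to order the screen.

1. Check how the inactive deletions were made. An activating subunit may also be a chaperone, so a deletion produced without it can bind it and still fail. A working full-length control cannot exclude this, and the screen could target a segment that the assembled enzyme does not need.
2. Before approving anything, co-express those deletions and full length with the subunit. This matters most, because protection added later may come too late.
3. Capture through the enzyme's tag, gel filter and quantify both proteins, so that aggregates or missing subunit do not explain a low rate.
4. Assay both kinds of preparation with equal enzyme and saturating subunit, relative to similarly prepared full length. Include subunit alone and a co-expressed dead mutant to detect contamination.
5. Advance the segment if its deletion is inactive both ways despite forming a clean complex. If co-expression restores activity, withdraw the claim that catalysis requires it.
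6. Test rescued deletions in cells before abandoning the target, since assembly may matter there. Evidence for this kind of rescue is limited, so never assume it.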